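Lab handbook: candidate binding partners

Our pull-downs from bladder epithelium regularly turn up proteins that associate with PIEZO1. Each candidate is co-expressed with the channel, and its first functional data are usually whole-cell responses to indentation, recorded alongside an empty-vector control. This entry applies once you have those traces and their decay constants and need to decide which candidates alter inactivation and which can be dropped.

1. Keep every candidate, including apparent negatives, for pressure clamp. Indented cells relax, which probably shuts channels by deactivation and can conceal a large loss of inactivation.
2. Record cell-attached at −60 mV in high-potassium solution, which zeroes the resting potential.
3. Step suction for 500 ms, rising by 5 mmHg to −80 mmHg. Give +5 mmHg for one second first and allow about ten seconds between sweeps, because recovery is slow.
4. Fit I/Imax = 1/(1 + exp((P50 − P)/k)), where P is suction magnitude, because partners may shift sensitivity.
5. Average the peak-to-end current ratio over three near-saturating steps. A value significantly below empty vector suggests weakened inactivation.
6. Compare −60 mmHg peaks from rest and directly after 500 ms at −20 mmHg. This separates inactivation from patch adaptation, since merely deactivated channels reopen.
7. Drop a candidate only when steps 5 and 6 both match the control. Name the stimulus, since stretch and indentation may gate differently.
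8. Try an established inactivation-slowing partner in both assays, because experience elsewhere is inconsistent and masking needs checking here.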